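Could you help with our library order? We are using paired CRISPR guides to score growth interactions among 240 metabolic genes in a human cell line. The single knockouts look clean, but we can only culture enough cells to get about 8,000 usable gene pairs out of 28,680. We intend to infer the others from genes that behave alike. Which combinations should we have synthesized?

Pick 34 genes at random and pair each with every other gene, including one another. That takes 7,565 pairs. Spend the remaining 435 on random pairs outside this panel, used solely to check predictions.

With most of your map missing, this can beat sampling pairs uniformly, probably because recognizing similar genes requires partners tested against both. Uniform sampling gives roughly 240 × 0.28² ≈ 19 such partners, whereas the panel gives 34.

Results vary between labs and may not transfer to human cells, so before ordering, mask a comparable dense dataset both ways, if available, and compare accuracy.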